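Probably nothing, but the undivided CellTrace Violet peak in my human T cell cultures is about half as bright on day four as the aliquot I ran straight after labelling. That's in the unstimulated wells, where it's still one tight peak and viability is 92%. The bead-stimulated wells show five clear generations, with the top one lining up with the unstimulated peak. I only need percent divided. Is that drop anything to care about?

No, that drop is normal. CellTrace Violet loses a good part of its initial brightness over the first day or so, as cells clear unbound dye and turn over short-lived labelled proteins, and then becomes much more stable. An aliquot run straight after labelling is therefore nearly always brighter than undivided cells on day four.

The fact that it is about half doesn't mean that the cells have divided once. Resting T cells wouldn't all go through exactly one division together, and a single tight peak with 92% viability is just what a healthy undivided culture looks like. Your brightest stimulated peak lines up with it, so you can confidently call that generation zero.

Use the day-four unstimulated wells as your reference, and leave the day-zero aliquot out of the analysis. Gate on live, single T cells, with a scatter gate generous enough to include the blasts and exclude the beads. Put the boundary in the valley between generation zero and the first division, and apply it to the stimulated wells from the same donor and labelling. If you fit a proliferation model, fix generation zero at the unstimulated peak.

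The one thing to decide is which percent divided you mean. A simple gate gives the percentage of cells present at harvest that have divided, which overstates how many originally responded because dividing cells multiply. To estimate the percentage of starting cells that divided, divide the count in each generation by two to the power of its generation number, so by 1, 2, 4, 8 and so on. Then express the sum for the divided generations as a percentage of the sum for all of them, including generation zero. That is what FlowJo's proliferation platform reports as Percent Divided.

Either measure is fine as long as you say which you used and keep it consistent. You can go ahead and analyse this run as it is.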